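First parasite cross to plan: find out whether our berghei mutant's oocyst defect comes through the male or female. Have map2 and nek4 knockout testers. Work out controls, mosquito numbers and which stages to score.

Cross the mutant to each tester. The map2 knockout supplies only functional females and the nek4 knockout only functional males. Rescue with nek4 alone therefore means a male defect, and rescue with map2 alone a female defect. Rescue with both suggests either parent's copy suffices, while neither suggests both sexes are affected or the effect is dominant.

Include wild type, the mutant alone, each tester alone to check leakiness, and map2 crossed with nek4 as your benchmark for rescue. That makes seven groups. Coinfect mice at equal parasite numbers, adjusting for gametocyte production, and feed on day three or four after checking exflagellation, which should be absent with map2 alone.

Allow 60 to 80 females per cage, remove unfed ones and hold at 19 to 21 degrees. Score ookinete conversion in cultures at 20 to 24 hours, oocyst number and diameter in 25 to 30 guts on days 10 to 12, and gland sporozoites from 20 mosquitoes on day 21. Run three independent experiments.

Losing map2 may itself impair sporozoite development after fertilisation, which could mimic failed rescue. This is uncertain, so check oocyst size and sporozoites per oocyst in your benchmark cross against wild type. If they are low or erratic, use a hap2 knockout to supply the females.

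The mutant also self-fertilises, so expect defective oocysts even in a rescued cross and count normal ones separately. If results are borderline, confirm with a hap2, p48/45 or p47 knockout tester.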